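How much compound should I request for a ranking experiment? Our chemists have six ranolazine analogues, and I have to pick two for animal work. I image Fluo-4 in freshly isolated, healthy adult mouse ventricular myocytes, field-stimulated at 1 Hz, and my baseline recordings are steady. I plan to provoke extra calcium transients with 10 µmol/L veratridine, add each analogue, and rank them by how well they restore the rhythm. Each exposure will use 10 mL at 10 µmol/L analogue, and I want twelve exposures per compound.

That takes 1.2 µmol each, plus spare, but first lower the veratridine. Micromolar doses will probably overload your cells irreversibly, leaving nothing to rank. Intact, beating myocytes accumulate sodium and therefore calcium, so channel potency can overestimate the dose a hundredfold or more.

Start near 20 nmol/L and count transients between stimuli, expecting them within minutes. Go lower if cells approach hypercontracture, or slightly higher if they remain regular. Rank at a dose that sustains events in surviving cells. That starting value has limited support, so pilot it before ordering.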